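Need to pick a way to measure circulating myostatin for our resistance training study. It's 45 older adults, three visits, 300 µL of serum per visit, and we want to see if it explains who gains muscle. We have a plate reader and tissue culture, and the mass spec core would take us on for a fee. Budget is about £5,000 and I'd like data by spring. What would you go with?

I'd use a total myostatin sandwich ELISA with acid activation, such as the R&D Systems Quantikine GDF-8 kit. Your 135 samples in duplicate need four plates, plus one for a pilot. Allow roughly £3,000 to £4,000, subject to a quote, and a few weeks' work. Your 300 µL leaves enough for repeats.

- Check the kit's GDF-11 cross-reactivity and follistatin interference data, then pilot dilution linearity and spike recovery on spare serum.
- Buy one lot, keep each person's visits on one plate, and run pooled serum on every plate.
- Collect fasting morning samples, 48 to 72 hours after exercise, and store aliquots at −80 °C.

Targeted LC-MS/MS is better if the core already has a validated assay within budget, since it distinguishes GDF-11 and can include the propeptide. Developing one would threaten your money and deadline. I'd skip a SMAD reporter assay, because activins and TGF-β also drive it, although it could serve as a follow-up with a myostatin-specific blocking antibody.

Most circulating myostatin is latent, so the ELISA tells you abundance rather than activity. With 45 people, you can reliably detect only correlations of about 0.4 or more. Choose one primary analysis now, such as baseline myostatin against muscle gain, adjusting for sex and starting lean mass.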